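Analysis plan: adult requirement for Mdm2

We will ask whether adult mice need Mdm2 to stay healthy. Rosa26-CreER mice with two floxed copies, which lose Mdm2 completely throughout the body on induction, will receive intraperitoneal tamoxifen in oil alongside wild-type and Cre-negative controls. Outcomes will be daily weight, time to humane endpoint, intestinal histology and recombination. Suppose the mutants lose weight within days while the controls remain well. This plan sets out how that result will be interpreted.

The allele is a complete deletion, and that settles the interpretation. Body-wide loss of Mdm2 causes rapid weight loss after subcutaneous induction too, so the illness does not depend on injecting into the abdomen.

The reading would differ for Mdm2 I438K, which still binds p53 but cannot mark it for degradation. Adult Rosa26-CreER mice switched to that form suffer severe gut injury after intraperitoneal tamoxifen in sunflower oil, yet are spared it when efficiently induced subcutaneously. Healthy controls cannot expose that dependence because they lack the induced mutation. Since changing the route does not make deletion tolerable, a second route arm would spend animals here without changing the answer.

The analysis will proceed as follows.

1. Express each daily weight as a percentage of that animal's starting weight, and plot it by genotype.
2. Compare time to humane endpoint between mutants and controls.
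3. Score intestinal sections blind to genotype, and confirm deletion in tissue from the same animals.

Rapid weight loss confined to the deleted mice will be reported as a consequence of losing Mdm2.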